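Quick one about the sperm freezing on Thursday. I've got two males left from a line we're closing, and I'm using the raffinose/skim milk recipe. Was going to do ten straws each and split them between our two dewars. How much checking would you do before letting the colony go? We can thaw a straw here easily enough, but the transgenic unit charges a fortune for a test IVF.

I'd pay for one test IVF before closing the line, because sperm can swim well after thawing yet fertilise poorly, especially on a B6 background.

First thaw one straw per male yourself, after a few days in nitrogen, and check concentration and progressive motility. Send the poorer male's straw for IVF, since a pass gives reasonable confidence in both. Ask for a small run to blastocyst to save money, or live, genotyped pups if the line is irreplaceable. If it's easily reordered, your thaw check is enough.

Ten straws each is sensible, with both males represented in each dewar. Reconfirm their genotypes and keep tissue. As collection uses up your last males, pair them with females now, delaying Thursday if necessary, and keep any litters until the test passes.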